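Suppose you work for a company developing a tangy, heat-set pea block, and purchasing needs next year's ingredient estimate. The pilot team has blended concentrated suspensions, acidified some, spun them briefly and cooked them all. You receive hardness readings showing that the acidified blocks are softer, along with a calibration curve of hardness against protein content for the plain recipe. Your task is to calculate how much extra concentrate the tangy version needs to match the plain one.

Most people would take the hardness shortfall and read the extra protein off the calibration curve. That assumes the shortfall lies in the network. Yet acid can set the raw suspension just enough to hold bubbles through a spin, and cooking joins them into voids. You could spend a year buying protein to compensate for air.

Before calculating anything, slice both kinds of block and photograph the faces. Measure their storage moduli at one frequency within the linear strain range, where voids generally matter less than they do in crushing. Put those beside the hardness values.

If modulus and hardness are both down and the faces are solid, a weaker network is plausible, so test higher protein levels in the acidified recipe. If the modulus holds while the softer blocks show larger holes, try degassing first and folding in the acid afterward. That fix is unproven, and coarse aggregates may contribute, so check that the holes recede and firmness returns. Base your purchasing estimate on whatever shortfall remains.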